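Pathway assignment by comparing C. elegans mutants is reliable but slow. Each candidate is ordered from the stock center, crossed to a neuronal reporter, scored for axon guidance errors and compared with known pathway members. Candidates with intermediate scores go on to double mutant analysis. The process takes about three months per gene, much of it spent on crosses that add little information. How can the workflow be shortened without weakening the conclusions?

I would replace most of the crosses with CRISPR directly in the reporter strain and reserve full genetics for the candidates that need it. A first assignment in four to six weeks is realistic.

- Make nulls in the reporter background. Inject 15 to 20 adults with Cas9 ribonucleoprotein and two guides, using a dpy-10 co-CRISPR marker or a roller plasmid. Remove the coding region or an essential exon shared by all isoforms, since a frameshift can spare a shorter product. Homozygous deletions take two to three weeks. Keep two independent alleles to guard against background mutations, and balance any lethals.
- Build the pathway testers once. Freeze reporter strains carrying a verified null in each major pathway, then edit candidates in these alongside the plain reporter. Singles and doubles arrive together, and linkage stops being an obstacle.
- Score in batches. Run six to ten candidates against shared controls, blind and at one stage and temperature. About 100 animals per genotype across three days resolves differences of around 20 percentage points, while 10 points needs nearer 400.
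- Choose doubles by defect type as well as penetrance. Similar scores alone do not establish a shared pathway. Enhancement of a null indicates some function outside that pathway, while no enhancement supports a shared one only if the assay has room to get worse.

If injection is your bottleneck, keep the stock alleles but order them together, maintain reporter males, follow the reporter by fluorescence and genotype by PCR. Crossing to a tester that carries the reporter can yield both the single and double from one set of progeny. For amphid or phasmid neurons, DiI filling may remove the need for a reporter altogether.

Before an intermediate score sends a stock allele on to doubles, check what the lesion removes and whether protein loss has been verified. Even an accepted null can leave working protein, and partial alleles can be enhanced from within the same pathway. If in doubt, score a full deletion first. If it matches a known member, there is no gap for a redundant gene to explain.

For dozens of candidates, feeding RNAi in a strain with neuronal SID-1 expression is a useful first pass, but negatives cannot exclude a gene.

Before switching, run two known pathway members and one unrelated gene through the new workflow to check that it reproduces your assignments. Keep rescue experiments for the genes you intend to publish.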